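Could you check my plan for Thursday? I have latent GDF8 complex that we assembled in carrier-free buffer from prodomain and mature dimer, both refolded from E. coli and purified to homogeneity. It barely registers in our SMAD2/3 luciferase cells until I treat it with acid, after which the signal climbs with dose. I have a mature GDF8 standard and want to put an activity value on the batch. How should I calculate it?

Read the activated sample directly off your mature GDF8 curve, using dilutions that fall well below the plateau. Hold the complex at pH 2.5 for one hour, neutralize it, and plate it alongside the standard, untreated complex and buffer taken through the same pH changes. Convert each response to a concentration, multiply by its dilution factor, and average once you see that the dilutions agree.

A direct reading can run high when the complex is partially purified from conditioned medium. Proteins secreted by the host cells, possibly including latent TGFβ, can be switched on by acid and drive the same reporter. For such material, you would count only what the selective antagonist GASP1 blocks, then check against an acid-treated mock purification and activation by the protease TLL2.

Your components were purified from bacteria, so there is no source of those proteins and no reason to add that work. Label the batch in mature GDF8 equivalents. This describes activity rather than mass released, since active ligand can remain attached to its prodomain.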